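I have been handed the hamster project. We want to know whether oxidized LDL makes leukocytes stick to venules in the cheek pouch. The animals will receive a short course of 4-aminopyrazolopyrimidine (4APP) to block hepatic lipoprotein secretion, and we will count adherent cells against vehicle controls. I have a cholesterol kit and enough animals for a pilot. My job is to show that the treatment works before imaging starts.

What has to fall is oxidized LDL (oxLDL) per mL of plasma. My kit cannot show that, because the animals will keep oxidizing whatever LDL is left. With everything relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

In wild-type mice, 4APP can halve the first term and nearly double the second, leaving exposure around 100% of vehicle. If that happened here, unchanged adhesion would tempt me to dismiss oxLDL without ever having lowered it. The evidence is thin, covers only brief dosing in mice, and establishes neither the cause nor any vascular effect. I need to measure it in hamsters.

1. I will protect blood with EDTA and antioxidants at collection, and use cholesterol only to show that the drug acted.
2. I will dot blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and an antibody that detects hamster apolipoprotein B (apoB). Native and oxidized LDL will serve as standards.
3. I will require a fall in E06 signal per mL beyond a cutoff based on assay precision and the spread among vehicle animals. This decides whether imaging starts. E06/apoB gets its own column, since oxidation per particle can climb while the total stays put.
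4. I will isolate LDL by gel filtration, pooling if needed, and measure lipid hydroperoxides at equal protein concentrations. Putting that into the formula gives me a cross-check.
5. If oxLDL has not dropped, I must curb oxidation too. One option is moving to mice lacking the oxidase Nox2, which have less oxLDL, though still some. I would compare drug with vehicle within each genotype, since the deletion has its own effects.
6. If oxLDL and adhesion both fall, I will add back oxidized or native LDL at equal apoB. Only the oxidized form should restore adhesion. Every native batch needs checking, because preparation and storage can oxidize it.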